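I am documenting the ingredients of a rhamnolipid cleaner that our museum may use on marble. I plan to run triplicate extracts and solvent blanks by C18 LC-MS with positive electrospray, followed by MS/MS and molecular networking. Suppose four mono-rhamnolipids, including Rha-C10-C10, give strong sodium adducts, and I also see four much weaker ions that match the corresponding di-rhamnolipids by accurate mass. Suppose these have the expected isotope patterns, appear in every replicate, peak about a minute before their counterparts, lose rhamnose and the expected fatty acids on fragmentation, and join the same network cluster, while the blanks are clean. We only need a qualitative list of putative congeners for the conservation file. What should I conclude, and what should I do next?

Those observations would support the presence of both mono- and di-rhamnolipids. The main way to be fooled is by ions made in the source, but fragmentation there removes rhamnose, so it would create apparent mono-rhamnolipids from the larger compounds. Any fragment or cluster formed in the source would also share its parent's retention time. Your weaker ions peak a minute earlier, which marks them as separate compounds and fits the extra sugar making them more polar on C18.

Carryover or laboratory contamination is unlikely with clean blanks and consistent replicates. A chance mass match is also hard to sustain across four related ions with the right isotope patterns, rhamnose losses and fatty acid losses. The network cluster adds little independent support, since it is built from those same spectra, but you do not need it to.

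The weakness of the signals is no reason to doubt them. Congeners differ in how readily they pick up sodium, and whatever elutes alongside them draws on the same available charge. More sodium or a more dilute extract could shift the relative intensities considerably and might reveal further minor congeners. That would matter if you were reporting proportions or claiming a complete inventory, but it would not create these separate peaks with coherent fragmentation. Likewise, uncertainty over chain order or branching is already covered by calling the assignments putative.

I would conclude, with good confidence, that the cleaner contains four putative mono-rhamnolipids and their four di-rhamnolipid counterparts. Run the analysis as planned and, if it comes out as you describe, enter all eight in the conservation file as congeners detected, with their retention times, accurate masses and supporting fragments. No further experiment is needed for that purpose.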